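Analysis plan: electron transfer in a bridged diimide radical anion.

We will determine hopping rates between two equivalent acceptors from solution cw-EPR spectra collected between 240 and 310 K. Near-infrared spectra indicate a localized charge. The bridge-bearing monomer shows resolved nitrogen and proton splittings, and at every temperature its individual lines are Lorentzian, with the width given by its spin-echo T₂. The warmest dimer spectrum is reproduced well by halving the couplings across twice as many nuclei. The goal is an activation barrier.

A hasty report would declare the fast limit from the halved couplings and overlook the exchange broadening that carries the rate. We will therefore simulate two-site exchange, fixing the monomer's couplings and measured widths and fitting only k at each temperature.

Borrowing those widths is unsafe when they hide proton couplings, which hopping averages. That situation calls for ENDOR, explicit proton exchange and refitted residual widths. Here, T₂ accounts for the whole width, leaving no significant unresolved structure to average. The standard fit is appropriate, and its rates will go into the Eyring analysis.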